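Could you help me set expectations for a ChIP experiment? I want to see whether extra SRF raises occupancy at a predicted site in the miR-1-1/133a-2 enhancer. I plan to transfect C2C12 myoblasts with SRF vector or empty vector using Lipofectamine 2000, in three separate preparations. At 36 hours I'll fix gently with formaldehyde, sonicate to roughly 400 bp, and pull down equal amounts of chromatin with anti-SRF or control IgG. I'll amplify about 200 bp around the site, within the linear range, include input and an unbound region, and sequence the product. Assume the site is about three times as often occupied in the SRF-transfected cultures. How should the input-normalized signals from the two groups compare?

The SRF-transfected cultures should give roughly three times the input-normalized signal of the empty-vector cultures. With equal chromatin, antibody in excess and linear amplification, recovery of the enhancer tracks the fraction of copies bound by SRF.

Untransfected cells would dilute the effect if your threefold figure applied only to cells that took up plasmid, but it describes the whole culture, so that dilution is already counted. Expect the empty-vector samples to show some enrichment from endogenous SRF, with IgG and the unbound region low in both groups. Nonspecific background may pull the raw ratio somewhat below three, and subtracting it should bring you closer, allowing for scatter among your three preparations.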